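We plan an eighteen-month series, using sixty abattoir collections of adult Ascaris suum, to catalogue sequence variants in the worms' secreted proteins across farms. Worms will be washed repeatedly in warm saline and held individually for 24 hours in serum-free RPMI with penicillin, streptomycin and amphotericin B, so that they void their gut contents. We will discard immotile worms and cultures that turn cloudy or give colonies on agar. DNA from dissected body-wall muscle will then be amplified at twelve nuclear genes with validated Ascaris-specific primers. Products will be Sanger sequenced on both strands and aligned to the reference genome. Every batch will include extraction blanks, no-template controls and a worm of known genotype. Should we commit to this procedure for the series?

What gets measured here is the worm's genomic sequence, so any objection has to change either that sequence or which worms get read. My first doubt is the culture step. Clear medium and blank agar do not prove sterility, since antibiotics can suppress growth while bacteria persist in the gut. That would matter if we were collecting secreted proteins from the medium. But we are amplifying dissected muscle with Ascaris-specific primers and aligning the reads, so surviving microbes or pig material should not pass as worm variants. Nor will a day in RPMI rewrite a genotype, whatever it does to expression.

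Could discarding worms bias the catalogue? It would require alleles at these genes to be appreciably linked to immotility or contamination. Handling damage and gut flora are much likelier causes of those losses, and nothing stated suggests such a link.

The choice of muscle deserves more thought. I know that Ascaris eliminates part of its genome from somatic cells early in development, including genes expressed mainly in the germline. A target in that fraction would be missing from muscle. However, these are twelve defined loci with validated primers, and a worm of known genotype goes through every batch. An eliminated target would fail conspicuously from the first run, so it could not quietly corrupt eighteen months of data. Muscle also avoids the sperm and fertilised eggs that would mix other genotypes into a female's reproductive tissue.

Finally, a variant under a primer could hide one allele. That remains a small risk in any PCR survey, but I have no sign of it with these validated assays, and the aim is a catalogue rather than proof that no other variants exist. Reading both strands deals with ambiguous base calls, while the blanks and known worm cover carryover and drift between batches.

I am fairly confident that the procedure answers the question asked. We should commit to it as written.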